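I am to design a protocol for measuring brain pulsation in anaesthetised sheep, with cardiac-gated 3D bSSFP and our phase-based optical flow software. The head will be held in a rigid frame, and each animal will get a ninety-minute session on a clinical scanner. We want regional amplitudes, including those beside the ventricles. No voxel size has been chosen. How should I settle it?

Bulk head movement is the obvious fear, and the frame takes care of that.

I am more interested in the size of the voxels relative to the anatomy, given that the software converts intensity changes into distances. Wherever unlike materials share a voxel, a fluctuation in their combined signal might be converted too. I can't count on coarse sampling to give a conservative answer.

A sheep's brain is much smaller than ours, so at any given spacing a greater share of its voxels will contain both tissue and fluid. I suspect that the ventricular margins could look more mobile than they are, and I'd report a regional difference that the sampling had made.

In human brain cine, voxels beyond about 1.8 mm can inflate displacement despite matched matrix and physical smoothing, probably through partial volume. That limit isn't established for sheep, so I need a check. I'll scan one animal twice at each of 1.0, 1.2, 1.8 and 2.4 mm, recording heart rate, padding to one matrix and keeping σ fixed in millimetres. I'll look for a range at the fine end where amplitudes agree within repeat variability, and treat any rise with voxel size as suspected bias. Then I'll check a setting in that range against integrated phase-contrast velocities and use it for every animal.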